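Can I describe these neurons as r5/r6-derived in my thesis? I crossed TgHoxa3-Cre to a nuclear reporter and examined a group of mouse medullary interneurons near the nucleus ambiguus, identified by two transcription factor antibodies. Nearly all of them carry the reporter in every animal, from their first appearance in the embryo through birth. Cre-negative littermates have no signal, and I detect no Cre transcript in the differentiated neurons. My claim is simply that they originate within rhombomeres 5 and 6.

Yes, you can. The known difficulty with this driver arises when neurons are unlabeled and someone concludes that they came from outside r5/r6. TgHoxa3-Cre omits caudal r6, so that conclusion needs a line with verified coverage of both segments, such as MafB-Cre.

Your neurons are labeled. A gap in coverage can hide descendants of r6, but it cannot put reporter into cells. Their early labeling and lack of later Cre expression also support recombination in their progenitors. You do not need another cross for the claim you are making.

Go ahead with the ordinary analysis. In each animal, count the neurons that have both identity markers and the reporter, and divide by all neurons with both markers. Show those fractions alongside the Cre-negative control and an embryonic section documenting the labeled domain. Then state that the population derives from the TgHoxa3-Cre territory within r5/r6. An Egr2-Cre cross would become useful if you later wanted to distinguish r5 from rostral r6.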